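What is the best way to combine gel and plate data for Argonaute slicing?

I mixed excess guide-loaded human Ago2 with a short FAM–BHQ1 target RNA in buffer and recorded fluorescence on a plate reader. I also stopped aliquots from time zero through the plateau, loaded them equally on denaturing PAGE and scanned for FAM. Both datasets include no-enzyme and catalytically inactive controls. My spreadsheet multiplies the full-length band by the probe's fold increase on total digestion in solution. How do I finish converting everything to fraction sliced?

Replace the spreadsheet's multiplier first, because it could dominate your error. Most BHQ1 quenching can vanish during denaturing PAGE, so full-length target may be more than half as bright as the same amount of product. A solution factor can then make a half-sliced sample look only a fifth sliced, or less. Using no factor errs more modestly in the opposite direction.

Your time course can supply the right value.

1. Work from scans taken before staining. Identify intact target by its position in the control lanes. A bright band there does not by itself mean the probe is faulty, since quenching has to be tested in solution.
2. Integrate the product band P and substrate band S at each time, subtracting background.
3. Provided the reaction is single-turnover and first-order, fit both series together with one shared k. Use P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt). Here, Pmax is the product plateau, S0 is the initial substrate signal and C is the substrate plateau.
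4. Calculate f = Pmax/(S0 − C), the product signal gained per unit of substrate signal lost. If the fit is poor, obtain f from the band ratio of fully cleaved to intact standards loaded in equal moles.
5. Convert each lane to fraction sliced using P/(P + f × S).
6. Plot P + f × S against time. It should be flat. A rise indicates that f is too low, and a fall indicates an excessive f or loss of RNA.
7. Subtract the inactive enzyme's plate trace, then scale the result to pass through the gel fraction at a known time. The plateau need not represent complete slicing.
8. Check that gel and plate rates are comparable in the same buffer.

Chemical modification of BHQ1 is the likely explanation, but it is not established, and evidence on the effect's size is narrow. Remeasure f whenever you change the probe or gel conditions, and never use it to describe quenching in solution.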